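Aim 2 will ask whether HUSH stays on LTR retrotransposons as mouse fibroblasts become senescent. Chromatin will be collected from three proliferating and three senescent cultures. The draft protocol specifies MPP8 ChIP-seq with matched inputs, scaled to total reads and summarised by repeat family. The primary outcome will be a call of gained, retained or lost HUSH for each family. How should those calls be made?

The only antibody listed targets a shared subunit, whose signal need not follow HUSH. In WDR82-deficient mouse embryonic stem cells, read-scaled MPP8 rises at HUSH-bound IAPEz elements as the defining subunit TASOR declines. Whether senescent fibroblasts behave likewise is uncertain.

We will therefore profile endogenously tagged TASOR alongside MPP8 in both proliferating and senescent cultures. Targets will require both proteins in proliferating cells, and each family's call will follow its TASOR change. Should only MPP8 libraries succeed, we will report that signal and make no HUSH call at LTRs or TRIM28-bound sites.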